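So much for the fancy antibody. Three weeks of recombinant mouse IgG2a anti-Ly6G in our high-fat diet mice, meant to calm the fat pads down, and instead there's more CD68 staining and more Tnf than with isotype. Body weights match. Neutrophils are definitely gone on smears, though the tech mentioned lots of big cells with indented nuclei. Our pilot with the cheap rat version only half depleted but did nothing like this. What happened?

My best bet is monocytosis, which murinized anti-Ly6G can provoke even while clearing neutrophils completely. Obese fat readily recruits the extra monocytes, which would explain the big indented cells, CD68 and Tnf. The mechanism isn't settled, but sustained neutrophil loss raises G-CSF and drives marrow myelopoiesis. The rat antibody depletes less efficiently and tends to be neutralized by anti-rat responses, so it may never have pushed the marrow as hard.

Next, some of those cells could be immature neutrophils, released by the same feedback. In mice these usually have thick, ring-shaped nuclei, but they can be confused with monocytes, and their low Ly6G helps them escape depletion. The third possibility is the reagent itself. Mouse IgG2a engages activating Fc receptors strongly when coating cells, which an isotype won't reproduce, and endotoxin or aggregates could add inflammation.

The quickest test is blood flow cytometry with counting beads, since losing neutrophils inflates every other percentage. Stain fresh for CD45, CD11b, CD115, Ly6C, CXCR2 and intracellular Ly6G, since surface Ly6G will be masked. More CD115-positive, Ly6C-high cells would support monocytosis, whereas CD115-negative, Ly6C-intermediate cells with intracellular Ly6G and low CXCR2 would indicate young neutrophils. If the mice are gone, get a blinded differential on the existing smears and measure G-CSF and CCL2 in any stored plasma. Count crown-like structures in the fat sections too, and check the endotoxin and aggregate figures for both antibodies, replacing a suspect lot.

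For the next run, take four or five mice per group, include chow controls, and count blood cells at baseline and on days 3, 7, 14 and 21. Collect fat and spleen weights at the end and from a separate group at one week, counting neutrophils and monocytes per pad. If monocytes rise late, use a depletion window that ends before they do. If they rise early, repeat with rat 1A8 and its own isotype, verifying that monocytes stay steady in blood and fat. It would need to deplete better than in your pilot for a null result to mean much. If immature neutrophils dominate, shorten the course as well, because more antibody is unlikely to solve it.

If you need the full three weeks or rat 1A8 falls short, consider genetic neutropenia with the same counts. A neutrophil elastase inhibitor or Elane knockout tests a narrower question without causing neutropenia. For now, I wouldn't conclude that neutrophils protect the fat.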